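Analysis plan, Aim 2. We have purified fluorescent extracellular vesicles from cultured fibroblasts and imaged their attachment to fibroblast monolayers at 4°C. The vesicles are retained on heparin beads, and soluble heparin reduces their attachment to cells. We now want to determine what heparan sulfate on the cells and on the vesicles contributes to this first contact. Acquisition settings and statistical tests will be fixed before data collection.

We will assign heparan sulfate's role by digesting cells and vesicles separately with heparinases and verifying removal. Heparin is more sulfated and binds more partners, so its inhibition cannot predict the outcome. In fibroblasts, stripping either surface can raise attachment about 2- to 2.5-fold. Gain will therefore be set on a digested pilot, keeping detection linear from 0.1 to 5 times mock. Paired ln(digested/mock) values will be t-tested against zero, two-sided. An increase will support a barrier, and a decrease an attachment role. Because laboratories' findings differ, our pilot will check the direction.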